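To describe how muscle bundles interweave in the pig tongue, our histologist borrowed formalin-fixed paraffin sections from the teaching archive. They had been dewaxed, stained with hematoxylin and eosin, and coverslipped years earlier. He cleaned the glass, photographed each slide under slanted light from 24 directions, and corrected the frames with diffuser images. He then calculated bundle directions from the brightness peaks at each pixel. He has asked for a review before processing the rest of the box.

These peaks arise because fibers scatter light mainly at right angles to their length, with a strength set by refractive index differences. In brain gray matter, dewaxing pushes that signal into noise and staining only partly restores it, so such sections are best scanned in paraffin. His target is muscle, which remains readily measurable after dewaxing and staining. The archived slides are therefore suitable, and recutting is unnecessary. He should continue through the box, taking (φ₁ + φ₂)/2, modulo 180°, for each opposing peak pair and reading multiple pairs as crossing bundles.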